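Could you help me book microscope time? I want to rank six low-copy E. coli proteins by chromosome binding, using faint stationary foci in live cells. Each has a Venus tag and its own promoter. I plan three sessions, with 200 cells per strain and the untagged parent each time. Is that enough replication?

First, your reference carries no tag. When a control skips the tool altogether, the tool's effects pass as specific, and repeat faithfully. In fly neurons, even a silencing RNA with no target can activate the energy sensor AMPK.

Extra sessions could likewise just sharpen a ranking of Venus backgrounds. Free Venus can give still, fork-like foci in around 30% of cells, against under 1% without it. This varies between labs, so check before booking everything.

Pilot six Venus-only strains, one per promoter with its translation signals, and compare brightness and growth with the fusions. Choose replicate numbers from the variation in each fusion's excess over its partner. Reserve slots for non-replicating cells, to test replication dependence, and subunits of known stoichiometry, to find your detection limit.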